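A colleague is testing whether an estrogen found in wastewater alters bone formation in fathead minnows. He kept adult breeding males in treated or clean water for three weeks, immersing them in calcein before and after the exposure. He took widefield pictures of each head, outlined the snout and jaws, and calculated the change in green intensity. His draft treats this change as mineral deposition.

Breeding male fathead minnows carry keratinized tubercles on the very area he outlined, and estrogens can make those tubercles regress. A dimmer head could therefore reflect a change in skin alone.

In zebrafish, dead tubercle caps absorb calcein, lose the signal within a day of being cast off, and label again after 7–14 days. That timing rests on limited observation and may not transfer to minnows. He should cryosection a few stained heads to see whether their caps also hold dye.

Subtracting the starting value offers no protection, because the caps may have changed since then. He should chart the tubercles on both dates, using reflected light and profile views where available, and combine the charts into one exclusion mask per male. It must cover dark tubercles too and extend until the glow fades. Bone and background should both be sampled outside it. If too little jaw remains, he needs optical sections beneath the epidermis or a bone without overlying tubercles. Any claim about deposition should then be checked histologically.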